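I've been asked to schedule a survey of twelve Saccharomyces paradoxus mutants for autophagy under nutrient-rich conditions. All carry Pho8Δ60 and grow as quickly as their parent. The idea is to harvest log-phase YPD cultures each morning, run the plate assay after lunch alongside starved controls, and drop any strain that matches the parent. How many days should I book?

The timetable assumes that one look at a level tells me the flow through it. But a level can sit still while gains and losses cancel. Counts of tick larvae on a mouse do this: fed ones fall off, others attach or become visible, and successful feeding goes unnoticed.

My gain is reporter activated in the vacuole, and my loss is its dilution as cells multiply. I could end up dropping exactly the strains we want. Similar growth rates won't lift a small signal above background, and the starved controls face almost no dilution.

In S. cerevisiae, this is probably why a constitutive mutant can pass for wild type in YPD. Four to eight hours in 200 mM hydroxyurea stops division and exposes the activity, with TORC1 still on. I don't know that this transfers, so I'll book a pilot day to check arrest, Sch9 phosphorylation as a sign of TORC1 activity, and a flat parental baseline. If those hold, each batch gets two days: one for morning treatment with harvests four and eight hours later, and one for assays.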